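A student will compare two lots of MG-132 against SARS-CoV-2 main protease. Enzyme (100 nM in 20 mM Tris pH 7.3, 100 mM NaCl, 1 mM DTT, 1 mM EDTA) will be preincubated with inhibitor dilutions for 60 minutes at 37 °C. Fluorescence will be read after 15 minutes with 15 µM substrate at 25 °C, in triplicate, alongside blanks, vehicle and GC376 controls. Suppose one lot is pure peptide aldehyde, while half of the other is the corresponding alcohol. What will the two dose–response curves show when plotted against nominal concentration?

The curves will have essentially the same shape and plateaus, but the mixed lot will lie about 0.3 log units to the right, with an apparent IC50 roughly twice that of the pure lot.

MG-132 inhibits because its aldehyde forms a reversible thiohemiacetal with Cys145. The alcohol cannot form this bond and binds far more weakly, so each nominal concentration of the mixed lot delivers half as much active inhibitor. Enough of it will still give full inhibition. Since MG-132 acts at roughly micromolar concentrations, 100 nM enzyme will not appreciably deplete it.

DTT is also a thiol, so could it compete for the aldehyde? Such adducts are weak and reversible, and at 1 mM, DTT is in large excess over inhibitor around the IC50. It would therefore tie up the same fraction in both lots, leaving their ratio unchanged. It also keeps Cys145 reduced equally across the wells. The twofold shift stands, and replotting against actual aldehyde concentration should superimpose the curves.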